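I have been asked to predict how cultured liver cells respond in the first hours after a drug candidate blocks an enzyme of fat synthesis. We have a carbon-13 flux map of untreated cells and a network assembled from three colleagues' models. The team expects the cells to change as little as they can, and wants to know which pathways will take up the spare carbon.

A quick answer from minimizing summed flux changes could name the wrong pathways. Writing a reaction with tenfold coefficients leaves its chemistry intact but divides its flux by ten, making it cheaper to change. My colleagues' notation would be steering the carbon.

I need metabolite turnover, where that factor cancels. I'll split reversible reactions and total each internal metabolite's production as coefficient times flux. Then I'll minimize the summed absolute departures from untreated turnovers, at steady state, within bounds, with the enzyme blocked. Rescaling reactions, with bounds and reference fluxes adjusted, should leave that minimum untouched.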